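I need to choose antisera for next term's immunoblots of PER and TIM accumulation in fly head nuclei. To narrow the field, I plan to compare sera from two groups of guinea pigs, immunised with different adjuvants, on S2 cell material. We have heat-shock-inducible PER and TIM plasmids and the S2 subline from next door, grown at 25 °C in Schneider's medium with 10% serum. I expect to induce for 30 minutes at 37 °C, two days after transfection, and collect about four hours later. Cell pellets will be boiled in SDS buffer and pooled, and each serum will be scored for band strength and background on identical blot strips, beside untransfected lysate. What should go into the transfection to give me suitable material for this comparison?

The obvious mix is just the two inducible plasmids, so let's see whether anything would leave us short of useful antigen.

S2 cells don't run a clock, and we would need to supply CLOCK if we were relying on the native per and tim promoters. Our constructs use the cells' own heat shock factor, so that doesn't apply. Heat briefly disrupts splicing and translation and can lower PER and TIM levels, but four hours of recovery gives time for fresh protein to accumulate.

Could the proteins disappear before we collect them? PER is less stable without TIM, which favours expressing them together. Light can trigger TIM loss through CRY, and we don't know this subline's CRY level, but a strong burst of expression and an early harvest should leave plenty. Boiling the pellets in SDS limits degradation afterwards. It also recovers both nuclear and cytoplasmic protein, so we needn't add anything to drive nuclear entry.

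The more serious objection is that PER in head nuclei becomes heavily phosphorylated, whereas ours will probably be much less so. Should we add Doubletime to mimic that? It would matter for phosphospecific antibodies, but these are polyclonal sera, which generally recognise several epitopes, and we are only narrowing the field. Extra kinase would also spread the PER band and promote its degradation, making band strength harder to score.

Could coexpression confuse the scoring? Both proteins run high on the gel, but they are unrelated, so a serum raised against one is unlikely to recognise the other. The untransfected lane reveals host bands, and pooling means that differences in transfection efficiency can't favour any serum. Background in heads may differ, but no additional plasmid would reproduce that.

We should therefore cotransfect the heat-shock PER and TIM plasmids in roughly equal amounts, at the normal total DNA for our reagent, with no other expression constructs. We can be fairly confident that the good sera will show strong bands of the expected size that are absent or much fainter in untransfected lysate.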